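A blank lane can wrongly suggest that the protein α2δ1 avoids a receptor subunit. An antibody against its middle misses it in some pull-downs, although one against its end finds it. Sugars possibly obscure the middle in those samples.

Likewise, certain antibodies bind lone subunits of HIV's envelope protein but ignore the closed three-subunit assembly. The site is still there, probably covered by adjacent subunits. Both cases show recognition varying with a molecule's circumstances.

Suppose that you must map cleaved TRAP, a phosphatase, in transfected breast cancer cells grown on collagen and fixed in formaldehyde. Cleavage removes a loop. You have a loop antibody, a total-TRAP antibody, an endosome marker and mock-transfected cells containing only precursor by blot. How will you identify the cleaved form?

Any identification based on missing signal is vulnerable, because concealment and removal look alike.

| Target | Site | Possible cover | False reading |
|---|---|---|---|
| α2δ1 | Middle | Sugars | No association |
| Envelope | Tip | Adjacent subunits | Binding destroys assemblies |
| TRAP | Loop | Fold or partner | Loop removed |

Subtraction would therefore overstate cleavage. Indeed, total-positive, loop-negative vesicles occur even without detectable cleaved TRAP, and may hold masked precursor.

Check the mock cells on a reducing blot, and stain both lines identically in at least three independent cultures. A mismatch confined to cells with cleaved TRAP merits confirmation by blotting isolated vesicles. One shared by the mock cells means that you cannot name the isoform.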